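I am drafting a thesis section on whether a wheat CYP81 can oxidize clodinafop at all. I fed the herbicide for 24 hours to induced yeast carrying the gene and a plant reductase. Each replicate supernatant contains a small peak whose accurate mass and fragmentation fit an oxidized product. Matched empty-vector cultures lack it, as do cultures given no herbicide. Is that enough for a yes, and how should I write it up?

A peak like yours arises when herbicide enters the yeast, the expressed P450 oxidizes it using the cells' own NADPH, and product collects in the medium. Your controls tie that peak to both the introduced gene and the added clodinafop, so the answer is yes.

The choice between cells and microsomes becomes a concern when an assay finds nothing. Microsomes from some wheat CYP81s show no clodinafop product although the cultures make a little, and cultures can miss nicosulfuron activity that microsomes detect. Those blanks call for a positive control on the same compound and often for the other format. You have a reproducible, identified product, so there is no missed activity to chase.

Write it up in the usual way. Overlay the extracted ion chromatograms for the candidate and the controls, give the accurate mass and fragment evidence, and state the feeding conditions. Conclude that the enzyme oxidizes clodinafop when expressed in yeast. Leave out any specific activity, which this assay cannot supply and your question does not require.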